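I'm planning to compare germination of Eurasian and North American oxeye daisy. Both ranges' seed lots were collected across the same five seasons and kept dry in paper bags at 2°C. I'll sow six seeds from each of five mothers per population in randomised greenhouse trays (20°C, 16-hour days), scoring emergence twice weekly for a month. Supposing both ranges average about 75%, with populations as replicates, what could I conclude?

The first thing I'd check is whether the seeds differ in anything besides range. Age is the obvious candidate, since storage can both release dormancy and reduce viability, and an older set could hide a real advantage. But your lots span the same five seasons and shared the same storage, and oxeye daisy seed keeps well when cold and dry. To conceal a ten-point difference, ageing would need to cost something like five points a year, with one range averaging two years older. That is unlikely here, and including collection year in the model will deal with modest imbalance.

The maternal environment doesn't necessarily cancel, because these seeds ripened on different continents. Weather and nutrition can shift germination appreciably in individual lots, but sampling several populations and seasons averages out much of that. A persistent regional effect would have to be about equal and opposite to a genetic difference to produce your tie. That isn't the likeliest reading, though it does mean your result describes field-collected seed and cannot establish genetic equivalence.

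You could therefore conclude that the two ranges show similar emergence within a month under these greenhouse conditions, with no evidence that North American seed germinates better. At 75%, there is still room for an advantage to have appeared. Report the difference and its confidence interval from a binomial mixed model with population and mother as random effects. As a rough guide, a standard deviation of 15 points among population means would give about ±10 points with 20 populations per range, or ±14 with ten, and only differences beyond that interval are excluded. Similar final percentages can accompany different speeds, which your twice-weekly scores will let you compare coarsely. The remaining quarter could be dormant, dead or lost before emergence, so call the outcome emergence and avoid equating it with viability.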